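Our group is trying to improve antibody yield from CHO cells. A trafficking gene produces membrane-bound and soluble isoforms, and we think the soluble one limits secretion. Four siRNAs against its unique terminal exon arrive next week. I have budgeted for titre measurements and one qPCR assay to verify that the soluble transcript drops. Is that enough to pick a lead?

Add assays for the membrane-bound transcript and a shared region, and run them on cells given each siRNA separately. A transcript with no matching site frequently changes anyway. One duplex may consistently push it up while another pulls it down, typically by less than the target moves. Two duplexes with identical knockdown could thus leave quite different isoform balances.

Do three independent transfections, each with two separately transfected non-targeting controls. Use 2^(−ΔΔCt) to obtain the soluble level T and membrane-bound level S, then tabulate T/S. Count a change in S as real when it repeats and exceeds the spread between controls. The shared assay should read near fT + (1 − f)S, with f being the soluble form's starting fraction.

A lead should reduce both T and T/S, and it need not leave S at 1. Plot titre against all three quantities. If yield improves only when S rises, extra membrane-bound protein could be responsible.

This behaviour is documented in few systems, so let your CHO pilot establish the directions and sizes.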